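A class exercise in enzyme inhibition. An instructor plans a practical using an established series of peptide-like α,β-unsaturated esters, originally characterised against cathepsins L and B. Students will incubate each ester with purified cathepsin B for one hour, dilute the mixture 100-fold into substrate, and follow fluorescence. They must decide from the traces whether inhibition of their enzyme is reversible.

Divide the final steady rate of each diluted sample by the rate of a vehicle control incubated for the same hour. This fraction is the recovery, and a substantial value indicates reversible inhibition. Students should use the late, straight part of the trace, because an early upward curve means that activity is still coming back. Known reversible and irreversible inhibitors provide useful comparisons.

A single hour would be inadequate with cathepsin L. On that enzyme, some members of this series allow recovery after 1 hour and virtually none after 12, so both exposures are needed before a verdict. The class, however, is using cathepsin B, which regains between roughly a third and all of its activity with this series even after a 12-hour exposure. The delay depends on the enzyme as well as the compound, and an overnight incubation would leave the students' conclusion unchanged.

Run the practical as designed, and have students record substantial recovery as reversible inhibition of cathepsin B, stating the incubation time.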